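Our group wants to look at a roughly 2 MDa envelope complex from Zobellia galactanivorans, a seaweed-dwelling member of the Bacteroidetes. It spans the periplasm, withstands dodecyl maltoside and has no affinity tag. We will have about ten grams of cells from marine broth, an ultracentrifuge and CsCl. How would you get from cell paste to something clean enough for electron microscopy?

To separate by size and density, you must dismantle the other large structures, and one of them lies beneath a membrane. A reagent applied across such a barrier often does only part of its work. For example, a chemical aimed at a transporter's cytoplasmic side modifies it incompletely, however abundant the chemical seems, until detergent opens the cell sufficiently.

Your buried structure is the cell wall. If you borrow the classical recipe and put lysozyme on whole cells, pieces of wall will probably survive with OmpA-like proteins attached. These can follow your complex through the gradient and leave it a minor component.

So use the detergent first and the enzyme afterwards. Lyse for 45 minutes on ice in 1% dodecyl maltoside with nuclease, magnesium and protease inhibitors. Clarify at 10,000 × g for 25 minutes, then pellet at 140,000 × g for 40. Resuspend in Tris with detergent, 500 mM NaCl, 5 mM EDTA and 0.5 mg/mL lysozyme, and hold at 37 °C for 15 minutes. Pellet once more to shed the liberated proteins, and band in 30% (w/v) CsCl. The evidence for this order is qualitative and from a single species, so on your first run, give a portion the classical treatment and compare which bands dominate.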